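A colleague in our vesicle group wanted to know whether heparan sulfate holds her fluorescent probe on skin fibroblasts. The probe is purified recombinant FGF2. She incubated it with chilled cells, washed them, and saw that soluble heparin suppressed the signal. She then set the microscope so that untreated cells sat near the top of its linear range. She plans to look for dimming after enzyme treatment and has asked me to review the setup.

Go ahead with the planned settings, and read a loss of signal as support for attachment through heparan sulfate (HS).

The occasion for a different design is an assay of extracellular vesicles. These large, negatively charged particles can be blocked by heparin and yet hindered by native HS, possibly through repulsion or covered binding sites. Fibroblast vesicles may bind fibroblasts twice as well or somewhat more once either surface is stripped, so the detector needs room for a several-fold gain. That behavior varies among laboratories and needs checking for each vesicle and cell pairing.

Her probe, however, is a purified soluble growth factor. It has no membrane or HS coat, and HS is a well-established partner that supplies most of its binding sites on cells. A decrease is the sound expectation, and her settings leave plenty of range to measure one. She can proceed as follows.

1. Treat cells for one hour at 37°C with heparinase I at 1.2 milliunits/mL and heparinase III at 0.6 milliunits/mL. Prepare buffer-only and chondroitinase ABC wells beside them.
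2. Confirm HS removal by immunostaining, and raise the dose if staining persists.
3. Chill the cells, apply equal amounts of probe for an hour at 4°C, then wash and fix. Include wells without probe to establish background.
4. Image everything at her chosen gain, use one threshold, and divide integrated fluorescence by the number of nuclei.
5. Repeat on independent cultures. Report exp(mean(ln(treated/mock))), with a t-test of the log ratios against zero.

She should expect most of the signal to disappear. Some may remain because FGF2 also binds its protein receptors. If heparinase lowers binding and chondroitinase does not, the ordinary interpretation stands.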